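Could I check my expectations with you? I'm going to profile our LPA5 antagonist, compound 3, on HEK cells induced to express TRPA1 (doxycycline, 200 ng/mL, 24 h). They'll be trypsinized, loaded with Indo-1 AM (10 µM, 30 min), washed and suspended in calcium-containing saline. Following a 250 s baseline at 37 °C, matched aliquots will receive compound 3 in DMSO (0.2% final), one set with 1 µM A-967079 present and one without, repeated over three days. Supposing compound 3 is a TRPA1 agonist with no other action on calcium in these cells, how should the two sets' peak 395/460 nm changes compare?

The set without A-967079 should show a clear rise in the 395/460 nm ratio, and the set with it should show a much smaller peak, probably close to baseline.

Opening TRPA1 lets calcium in from the saline, and calcium binding shifts Indo-1 emission towards the shorter wavelength, so the ratio goes up. If that is the compound's only action on calcium, blocking the channel removes the source of the rise.

I do wonder whether 1 µM antagonist is enough in cells overexpressing the channel. Its IC50 is roughly 70 nM at human TRPA1 and a few hundred nanomolar at rat, so you are about fifteenfold or severalfold above it, respectively. A strong agonist dose could leave some residual response, particularly with the rat channel, but that would hardly make the two sets look alike. Having the antagonist present throughout the 250 s baseline gives it ample time to bind.

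So I would expect strong suppression in each day's matched pair, even if absolute peak heights vary with induction across the three days.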